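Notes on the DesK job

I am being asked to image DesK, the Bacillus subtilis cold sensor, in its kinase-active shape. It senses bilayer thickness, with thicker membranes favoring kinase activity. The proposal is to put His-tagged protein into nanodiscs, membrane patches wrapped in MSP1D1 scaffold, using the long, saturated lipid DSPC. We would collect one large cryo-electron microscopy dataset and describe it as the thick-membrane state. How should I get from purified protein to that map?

The weak link is naming the state from the lipid. For the tension-gated E. coli channel MscL in nanodiscs, that reasoning gives the wrong answer. DSPC produces flattened, partly expanded channels, while DMPC and DOPC, normally the thinner membranes, leave it tall and closed.

That behavior isn't established for DesK. If it carries over, though, I could solve a shape suited to a thin membrane and publish it as the opposite. I need a small comparison before the large collection.

1. I will make DSPC and DOPC samples from the same protein batch. Each lipid goes into 50 mM sodium phosphate, 300 mM NaCl, 20 mM sodium cholate and 0.05% dodecyl maltoside, pH 7.5.
2. Taking the MscL conditions as my first attempt, I will mix protein, untagged scaffold and lipid at a molar ratio of 1:1:80 and wait 40 minutes at room temperature.
3. I will remove detergent with Bio-Beads overnight at 4 °C and capture loaded discs on nickel resin.
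4. I will run a short imaging session on each and compare averaged side views, concentrating on the height of the membrane-spanning part.
5. Since DOPC is a known closed control for MscL only, I will also assay kinase activity in both DesK preparations to connect shape with function.

Poor averages, or two samples that both look squashed, mean checking disc quality first. Any later warming or extra lipid to improve yield means repeating the comparison.

If DSPC gives the flatter or less active protein, I will drop the thick-membrane label and screen other lipids. If the samples are indistinguishable, I will widen that screen too. If DSPC gives sound discs with the taller, more active protein, I will commit the large dataset to it.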